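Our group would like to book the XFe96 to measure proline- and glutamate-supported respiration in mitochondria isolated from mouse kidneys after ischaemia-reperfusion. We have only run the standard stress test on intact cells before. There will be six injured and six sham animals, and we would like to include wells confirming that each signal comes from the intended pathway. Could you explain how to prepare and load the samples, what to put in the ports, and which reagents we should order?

Use a coupling assay on freshly isolated mitochondria, with a pilot plate to set loading.

1. Prepare buffer containing 220 mM mannitol, 70 mM sucrose, 10 mM potassium phosphate, 5 mM magnesium chloride, 2 mM HEPES, 1 mM EGTA and 0.2% fatty-acid-free BSA, pH 7.2. Hydrate the cartridge overnight.
2. Pilot 1 to 8 µg protein per well in 25 µL cold buffer, leaving blank wells. Spin at 2,000 g for 20 minutes at 4 °C.
3. Top up to 180 µL with warm buffer, giving 5 mM proline or 10 mM glutamate plus 2 mM malate. Run promptly.
4. Load ports A to D with 20, 22, 25 and 27 µL of tenfold stocks, giving 4 mM ADP, 3 µM oligomycin, 4 µM FCCP (titrate this) and 4 µM antimycin A.
5. Include substrate-free and malate-only wells. Use 10 mM L-tetrahydro-2-furoic acid (THFA) to inhibit proline oxidation and 2 µM rotenone to confirm glutamate's dependence on complex I. THFA is competitive, so lower proline if inhibition is weak, and check that it spares succinate respiration.

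Order these reagents individually, plus a FluxPak and protein assay, and neutralise acidic stocks with KOH. Avoid replacing THFA with the newer S-5-oxo-2-tetrahydrofurancarboxylic acid, which inhibits proline respiration in mouse liver mitochondria but can leave it unchanged in kidney, making a real signal look nonspecific. Run at least triplicates, balancing injured and sham animals on each plate. Save aliquots for citrate synthase, since injury can change mitochondrial purity.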